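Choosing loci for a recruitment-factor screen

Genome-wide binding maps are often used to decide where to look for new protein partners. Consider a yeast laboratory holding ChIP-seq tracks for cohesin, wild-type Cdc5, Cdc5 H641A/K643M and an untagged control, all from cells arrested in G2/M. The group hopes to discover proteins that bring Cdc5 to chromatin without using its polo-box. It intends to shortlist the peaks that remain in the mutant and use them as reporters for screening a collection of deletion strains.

A shortlist made this way will be crowded with ordinary docking sites. H641A/K643M disables the phosphate pincer while leaving the peptide-binding cleft in place, and cohesin peaks can be expected to keep some 50–70% of their signal. Those peaks nevertheless depend almost wholly on the polo-box and on phosphorylatable residues in Scc1. Screening them could mean months spent seeking a second pathway to explain a weak allele. Classify the loci as follows.

1. **Repeat the map with a cleft mutant.** This matters more than any peak threshold. Use W517F/V518A/L530A if only one strain is affordable. W517F/H641A/K643M is another allele that nearly empties cohesin sites.

2. **Supply wild-type Cdc5 until the experiment begins.** Cells cannot grow on the triple cleft allele, so they need a repressible normal copy alongside the tagged mutant, which is driven by its native promoter. Begin repression during a G1 arrest, wait about 30 minutes, and continue repressing as cells proceed to the G2/M block.

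3. **Quantify what persists.** For each locus, retention equals (mutant − untagged)/(wild type − untagged), with every term expressed as ChIP/input. Use several arm cohesin sites to verify that docking has been lost. Centromeres make poor benchmarks because their Cdc5 signal is low relative to cohesin.

4. **Compare protein amounts.** A scarce mutant protein would lower peaks regardless of mechanism. Even at normal abundance, altered folding remains possible.

5. **Cross-check with the partner.** Group alanine substitutions at Scc1 serines 183, 194, 195, 219 and 220, and verify that the protein still loads onto chromosomes. Cdc5 should leave cohesin sites. A mutant lacking only Cdk consensus sites will not serve, as it still recruits the kinase.

Take forward the loci that retain clear signal in the cleft mutant. Subtelomeric regions are reasonable candidates, because Cdc5 persists there. Since the expected retention is approximate and established for just this kinase and partner, confirm each candidate by qPCR before committing to the screen.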